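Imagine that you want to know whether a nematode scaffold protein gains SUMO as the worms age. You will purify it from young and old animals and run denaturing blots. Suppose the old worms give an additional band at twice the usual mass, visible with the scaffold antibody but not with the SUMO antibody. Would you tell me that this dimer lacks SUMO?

You would be assuming that SDS exposes everything. In fly Fused and mouse Ulk3, oligomers that survive SDS keep their SUMO hidden. Whether our scaffold does is something we must test. Purify the dimer band, so every monomer you later see came from it. Borrow Fused's treatment as a first attempt, using 2× SDS loading buffer at −18°C for 4 to 8 days. Compare equal intact and treated loads, verifying that dimer became monomer. More SUMO per scaffold signals masking. So take the dimer apart, and then answer me.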